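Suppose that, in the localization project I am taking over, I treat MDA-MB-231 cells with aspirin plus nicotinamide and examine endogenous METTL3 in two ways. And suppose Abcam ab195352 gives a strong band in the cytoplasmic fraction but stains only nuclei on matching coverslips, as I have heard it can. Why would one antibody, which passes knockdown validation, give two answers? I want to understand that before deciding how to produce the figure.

The disagreement is real, and the images would be the misleading half. In cultured cells, ab195352 recognizes METTL3 from both compartments on a western, yet by immunofluorescence it barely registers the cytoplasmic protein. Passing a knockdown test is compatible with that, because the test only asks whether the visible signal depends on METTL3.

As for why, the mechanism is unsettled. A binding partner might cover the epitope in the cytoplasm, or the protein might adopt another conformation there. Fixation could also mask the site. Any of these would fit with detection on a denaturing blot, but I can't write one into the legend as the explanation.

Nor can I reason my way from those guesses to a repair. The failure occurs at 1:100 after 10 minutes in 4% paraformaldehyde and 10 minutes in 0.5% Triton X-100 in PBS, and I can't count on methanol, retrieval or a fresh lot to reverse it. Fortunately, the working solution doesn't need a mechanism.

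1. I will stain with Proteintech 15073-1-AP at 1:100. This is the change that matters, since it shows the cytoplasmic protein and does equally well in nuclei.
2. I will compare vehicle with 5 mM aspirin plus 3 mM nicotinamide at 24 hours, conditions that produce the shift in this line.
3. I will include METTL3-depleted coverslips and accept only the cytoplasmic staining that knockdown reduces.
4. I will blot both fractions and verify their purity. If clean cytoplasm gives a definite band where an image is blank, I will believe the band.
5. If I can get the construct, I will also follow Myc-tagged METTL3 with anti-Myc. It must be wild type, because K177 mutants don't make this shift.

The figure will use 15073-1-AP for its micrographs, and I will keep ab195352 for the blot panel.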